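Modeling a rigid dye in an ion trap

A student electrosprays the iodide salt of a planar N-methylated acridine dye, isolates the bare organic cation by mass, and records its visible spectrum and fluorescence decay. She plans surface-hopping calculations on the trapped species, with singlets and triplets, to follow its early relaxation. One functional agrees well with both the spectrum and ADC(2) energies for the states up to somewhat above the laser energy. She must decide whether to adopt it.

She should adopt it. A benchmark confined to low states falls short when iodine is bonded to the π system, because high-lying iodine lone-pair states then supply the strong spin–orbit coupling, and a functional can misplace them while fitting the spectrum. Here iodine was only the counterion, and mass selection removed it. The trapped cation has neither iodine lone pairs nor C–I antibonding orbitals. She can therefore include the energetically accessible singlets and triplets, make the routine checks along the relaxation path, and run the trajectories with the functional she has chosen.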